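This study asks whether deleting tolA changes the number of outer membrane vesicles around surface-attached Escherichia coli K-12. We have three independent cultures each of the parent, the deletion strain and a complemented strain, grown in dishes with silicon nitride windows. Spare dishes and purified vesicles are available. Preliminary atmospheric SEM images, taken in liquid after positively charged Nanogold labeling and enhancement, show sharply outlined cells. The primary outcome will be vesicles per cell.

All counts will come from dishes given a membrane counterstain after the gold. Enhanced Nanogold can outline cells while leaving vesicles indistinct, probably because such small surfaces carry too little metal. A real strain difference could therefore disappear in otherwise excellent images. Modified NCMIR staining targets the lipid: osmium binds it, thiocarbohydrazide anchors more osmium, and uranium and lead add contrast.

Preparation takes two days in a fume hood, at room temperature unless specified. Three 3-minute distilled water washes follow steps 2, 3 and 5–9.

1. Fix for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse.
2. Apply 6 µM positively charged 1.4 nm Nanogold for 20 minutes.
3. Gold-enhance for 10 minutes.
4. Wash in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
5. Add 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes.
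6. Add filtered 1% thiocarbohydrazide for 20 minutes.
7. Add 2% aqueous osmium tetroxide for 30 minutes.
8. Incubate in 2% aqueous uranyl acetate overnight at 4 °C.
9. Add 0.4% lead citrate for 2 minutes.
10. Image under about 10 mg/mL glucose, a radical scavenger, at 30 kV and up to about 20,000×.

We will accept low counts only if purified vesicles are visible, and will compare these with and without counterstain. This matters because support for the stain is qualitative and from one species, and the fraction missed is unknown. A stained medium-only dish will identify precipitates, and negative-stain TEM will check budding.

Each strain will be summarized as vesicles per cell and per 100 µm². These figures cover material retained within roughly 2–3 µm of the film, so any claim about total release will require a supernatant measurement.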